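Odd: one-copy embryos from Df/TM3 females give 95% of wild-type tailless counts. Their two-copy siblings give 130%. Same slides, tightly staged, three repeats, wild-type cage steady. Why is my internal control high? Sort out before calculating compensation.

My best bet is a maternal effect: Df/TM3 mothers may supply less of a repressor, raising tailless in all their embryos. Alternatively, TM3 itself raises expression, since every two-copy sibling carries it.

Cross wild-type females to Df/TM3 males. If the TM3 siblings drop to 100%, the effect is maternal. If they stay at 130%, it is the balancer. Also check your existing images, where a wider domain in both genotypes would suggest altered maternal terminal patterning.

If it is maternal, siblings are the better control, giving 95/130, or 0.73, about 1.5-fold per copy. That is provisional, because the maternal effect cancels only if it scales both classes equally. If it is TM3, they are the wrong control and 0.95 may stand. For the cleanest number, cross wild-type females to outcrossed Df/+ males and compare siblings, which removes both effects. Use that as your main estimate, and report both directions.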